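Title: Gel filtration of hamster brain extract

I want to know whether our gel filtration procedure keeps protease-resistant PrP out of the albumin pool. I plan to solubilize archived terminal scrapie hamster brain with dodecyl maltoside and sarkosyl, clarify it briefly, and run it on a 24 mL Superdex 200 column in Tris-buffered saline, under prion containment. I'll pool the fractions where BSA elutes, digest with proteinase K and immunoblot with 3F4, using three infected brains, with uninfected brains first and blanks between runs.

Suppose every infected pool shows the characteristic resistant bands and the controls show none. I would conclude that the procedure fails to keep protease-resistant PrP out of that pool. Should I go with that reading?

My first thought is that gel filtration sorts predictably when proteins are soluble, compact and stable in size, and scrapie PrP is none of these. It is a sticky, lipid-anchored protein in aggregates of many sizes. Large aggregates should emerge near the void volume, well ahead of BSA, but detergent could release smaller species. As the detergent separates into plain saline, PrP might also reaggregate or stick to the resin and trail into later fractions. Dodecyl maltoside micelles themselves run roughly where albumin does.

All of that would worry me if you were inferring that resistant PrP is albumin-sized. Your claim is only that it reaches the pool under this procedure, and trailing, micelle association and small particles would each be a way for that to happen. The same goes for aggregates left by the brief clarification, which is part of the procedure being tested.

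Could the bands be something else? Normal PrP might survive an incomplete digestion, particularly if detergent or other proteins in the pool affect proteinase K. However, the uninfected brains go through the same steps and show nothing, and the characteristic downward-shifted bands argue against undigested protein. The 3F4 antibody recognizes hamster PrP at an epitope retained in the resistant core, so detection is appropriate. Cross-reaction with the protease should appear in the controls too.

Carryover is plausible because prions cling to columns and tubing. Clean blanks make it unlikely as the main source, although a detergent-containing sample could dislodge material that buffer leaves behind. Even so, the first infected pool is positive after only uninfected runs, which carryover between infected brains cannot explain.

I would go with your reading as stated. Given those results, I am confident that the procedure fails to keep protease-resistant PrP out of the albumin pool, and I see little risk that an artefact would overturn that conclusion.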